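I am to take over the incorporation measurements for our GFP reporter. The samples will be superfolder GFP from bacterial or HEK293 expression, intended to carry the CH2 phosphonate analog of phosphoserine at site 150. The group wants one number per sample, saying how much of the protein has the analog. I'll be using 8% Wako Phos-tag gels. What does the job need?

My instinct is to get three resolved bands, with the analog in the middle because its higher second pKa ought to weaken binding. That instinct is wrong for this reporter. From either host, the analog form is the slowest by a wide margin, and it pulls away while serine and phosphoserine are still a single band. The reason it trails phosphoserine is unresolved, but my measurement doesn't depend on the reason.

Do I need the lower two apart? I would if someone asked how much was phosphoserine, and then I'd run longer. For incorporation, they both belong in the denominator anyway.

So I need three standards from E. coli, one for each form. I'll take 25 mA for 100–120 minutes as my first setting and tune it by how they run. I also need tandem mass spectrometry to verify the residue, since position alone can mislead: glutamine protein can hide in the low band.

I'll stop early, find the high band beside the analog standard, and hand over upper / (upper + lower) for every sample.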